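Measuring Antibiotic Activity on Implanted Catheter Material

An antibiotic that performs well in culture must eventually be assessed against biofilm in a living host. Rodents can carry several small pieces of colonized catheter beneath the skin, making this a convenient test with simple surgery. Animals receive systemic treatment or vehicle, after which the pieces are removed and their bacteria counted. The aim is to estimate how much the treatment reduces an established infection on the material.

The shape and placement of the implant can decide the answer. Intact tubing supports good biofilm growth, but it has no blood flow and becomes blocked by host tissue and immune cells. This probably limits drug entry. Since sonication recovers the shielded bacteria as well, an active antibiotic can appear to do nothing. Steps 1 and 3 address this problem and matter most.

1. Prepare uniform pieces 0.5 to 1 cm long and split them from end to end before inoculation, exposing every channel.
2. Soak them overnight in serum. Allow about 10⁶ cells/mL to adhere for 90 minutes at 37°C, rinse, and culture extras to verify uniform loading.
3. Place each piece in its tunnel with the exposed lumen downward, in direct contact with tissue. Correct any inversion or overlap, and handle controls the same way.
4. Wait until untreated counts plateau. Three days is a guide for dexamethasone-immunosuppressed mice and needs confirming locally. Harvest a pretreatment group to separate killing from growth inhibition.
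5. Pilot a reference drug against vehicle before testing the candidate. For Staphylococcus aureus alone, use intraperitoneal vancomycin at 55 mg/kg twice daily for five days. This can fail even on split pieces if Candida albicans is present.
6. On removal, document orientation and plugging, then sonicate and plate.
7. Average log10 CFU within each animal. Calculate log reduction as the control group mean minus the treated group mean, and repeat the experiment on separate occasions.

The evidence for splitting is modest, and responses vary between runs. If the reference drug fails, investigate access by testing intact and split pieces side by side.

Some drugs may penetrate intact tubing well enough, and studies of biofilm formation alone need no splitting. Success on an exposed surface does not demonstrate clearance of a closed device. Questions involving lock solutions or blood flow require an intact vascular catheter.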